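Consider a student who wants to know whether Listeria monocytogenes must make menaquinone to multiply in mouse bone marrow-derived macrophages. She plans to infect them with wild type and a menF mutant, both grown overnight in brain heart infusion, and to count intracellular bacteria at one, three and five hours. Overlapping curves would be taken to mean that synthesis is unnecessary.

The telling detail is the rich overnight broth. After it, this mutant multiplies normally for several hours, whereas after menaquinone-limited growth it is impaired. Her design would miss the defect.

She should also grow both strains overnight in minimal medium with 25 ng/ml menaquinone, and with an ample dose for comparison. She should infect with equal viable counts, with and without 50 μg/ml menaquinone on the macrophages, and measure growth from the one-hour count. If only the limited mutant lags and the supplement rescues it, she should report a requirement that depends on prior supply.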